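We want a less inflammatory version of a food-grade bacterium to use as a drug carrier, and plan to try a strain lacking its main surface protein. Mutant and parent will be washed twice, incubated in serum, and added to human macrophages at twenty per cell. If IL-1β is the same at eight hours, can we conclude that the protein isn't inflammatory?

Not yet. Your endpoint may be the product of two quantities, and you care about only one. A shift in the other can then fake an effect or cancel it. The volume a yeast cell gains before committing to division depends on both waiting time and growth rate, for instance, so slow growth can conceal a real delay.

Your two quantities are stimulation per bacterium and bacteria ingested. A milder mutant that is engulfed more readily might match its parent, and you would clear the protein wrongly.

Twenty added per cell does not fix how many get inside, particularly after serum opsonization. Run both strains with and without that step, which can also reduce IL-1β directly. Count intracellular colonies after 30 minutes of uptake and an hour of antibiotics. As release doesn't always need ingestion, also test both strains with cytochalasin D, confirming the block by plating. Suspect a hidden contribution if more mutant gets in and blocking lowers release. If a confirmed block changes nothing, don't explain the tie by uptake.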